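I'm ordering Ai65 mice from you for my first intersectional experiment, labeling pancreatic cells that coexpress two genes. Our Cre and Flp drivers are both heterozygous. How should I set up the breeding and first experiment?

Cross your Cre and Flp drivers together first, then breed the double carriers (a quarter of pups, if unlinked) to homozygous Ai65. Every pup inherits the reporter, and a quarter each will have both drivers, Cre only, Flp only or neither. With heterozygous Ai65, those useful yields halve. Allow five to six months, and check that you order Ai65(RCFL-tdT), also called Ai65D, since Ai65F needs only Flp.

Start with three or four triple carriers at six to eight weeks, plus two or three of each control genotype. Both single-driver controls matter because each tests whether the remaining stop cassette leaks. Drivers can also recombine in the germline, so genotype for deleted stops if you later breed animals carrying both a driver and the reporter.

Perfuse with 4% PFA, remove the pancreas promptly because it digests itself, and postfix cold for four to six hours. Cryoprotect in 30% sucrose, cut 10 to 20 µm sections, and image native tdTomato with identical settings across genotypes. Confirm both genes in red cells by immunostaining or RNAscope.

Red means a cell or its ancestors expressed both genes at some point, not necessarily together, which matters with pancreatic progenitor genes. An inducible driver helps if you need adult expression. If labeling is absent, test Cre with Ai14 and Flp with Ai65F.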